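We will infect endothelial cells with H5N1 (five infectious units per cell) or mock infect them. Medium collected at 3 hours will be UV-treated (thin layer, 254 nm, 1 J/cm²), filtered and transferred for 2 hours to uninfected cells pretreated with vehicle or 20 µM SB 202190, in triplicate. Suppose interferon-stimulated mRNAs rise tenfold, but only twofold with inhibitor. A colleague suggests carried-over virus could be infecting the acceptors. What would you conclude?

Carried-over virus would have to survive the UV treatment, since ordinary filtration will not remove it. Influenza loses roughly 90% of its infectivity per few mJ/cm² at 254 nm, and this dose is 1,000 mJ/cm². Even allowing for absorption by the medium, a thin layer receives a very large excess. At 3 hours there is also little progeny virus, leaving mainly residual inoculum to inactivate. Infection of the acceptors is therefore not a credible explanation.

I would conclude that infected cells release soluble mediators, plausibly interferon, within 3 hours, and that the acceptors' response is largely sensitive to SB 202190, consistent with a role for p38.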